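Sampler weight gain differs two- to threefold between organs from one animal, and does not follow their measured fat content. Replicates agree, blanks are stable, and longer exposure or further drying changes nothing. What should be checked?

This is probably real: lipid uptake into silicone can differ this much between organs without following fat content. Correct each sampler by dividing its concentration by 1 + Kf, where f is its own fractional gain and K the lipid/silicone partition coefficient (roughly 23 if unknown). Even a 1% gain matters for very hydrophobic compounds.

To confirm it is lipid, check for adhering protein or salts by rinsing with water, wiping firmly, drying and reweighing. Follow with solvent extraction and weigh again. A return to starting mass indicates extractable material, while a remaining gain suggests a surface deposit.

The cause is uncertain, but membrane phospholipids may enter silicone less readily than neutral lipids. Run the sampler extracts and tissue lipids side by side on TLC, looking at triglycerides, cholesterol and free fatty acids. Abundant free fatty acids suggest breakdown during storage or exposure, so keep samples colder and process them sooner.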